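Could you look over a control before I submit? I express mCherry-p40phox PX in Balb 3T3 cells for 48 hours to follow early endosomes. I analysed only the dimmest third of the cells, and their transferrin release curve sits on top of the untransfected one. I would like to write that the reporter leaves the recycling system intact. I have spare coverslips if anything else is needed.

Your cells have spent two days making a protein that sequesters PI3P, and you have measured only how fast transferrin leaves. PX can mimic Vps34 inhibition, abolishing the pericentriolar Rab11a compartment while release continues normally, apparently from early endosomes. Your dimmest third may be affected as well.

Set up PX, non-binding PX R57Q and mCherry alone, keeping untransfected neighbours in view. After 45 minutes of transferrin loading, stain Rab11a, γ-tubulin and, in parallel, Rab5. Take confocal stacks so that you catch clusters beneath the nucleus.

The decisive question is whether Rab11a remains central. Measure its background-corrected share in a juxtanuclear sector (90 degrees, facing the centrosome, half a nuclear diameter deep), under the nucleus, and in the periphery. Plot these shares, and transferrin's 3D Manders overlap with each Rab, against mCherry brightness. For a dispersed reference, treat untransfected cells with 3 µM VPS34-IN1 for an hour.

Unless some expression range matches the unperturbed controls, claim only that release is unchanged, and illustrate the compartment with probe-free cells.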